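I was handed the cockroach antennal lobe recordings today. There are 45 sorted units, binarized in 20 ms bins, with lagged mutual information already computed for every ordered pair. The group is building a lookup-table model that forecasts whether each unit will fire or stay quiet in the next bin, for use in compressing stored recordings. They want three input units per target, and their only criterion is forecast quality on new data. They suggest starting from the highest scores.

Is there any reason to distrust that ranking? There would be if we were reading it as excitatory wiring. Mutual information can be high when a spike predicts silence, and such pairs, mostly unconnected, can crowd out real synapses. For that job I would separate pairs by the sign of their correlation at the appropriate lag.

Here, though, the only goal is forecasting. A unit that reliably announces another's silence is a useful input whether or not a synapse joins them. The unsigned score measures what we want, and dropping negative pairs would waste information.

So I'll proceed as suggested. I'll set aside a continuous stretch of recording, recompute the scores on the remainder, and shortlist the best sources for each target. Since two sources may carry the same information, I'll add them one at a time according to how much each improves the forecast. Then I'll fill the lookup tables and compare log loss on the reserved stretch against a model using firing rates alone.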